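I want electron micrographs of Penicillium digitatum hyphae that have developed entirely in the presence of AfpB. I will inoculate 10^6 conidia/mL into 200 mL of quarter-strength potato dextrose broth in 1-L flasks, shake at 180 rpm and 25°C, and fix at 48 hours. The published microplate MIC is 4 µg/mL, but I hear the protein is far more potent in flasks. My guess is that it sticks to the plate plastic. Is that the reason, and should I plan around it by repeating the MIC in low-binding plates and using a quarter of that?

Plan around the effect, but do not depend on that explanation. In at least one P. digitatum strain grown as you describe, 0.25 µg/mL added with the spores leaves no measurable growth at 48 hours. That is only a sixteenth of the published MIC. Even 0.03 µg/mL removes about 95% of the biomass.

Loss to plastic could make AfpB look weaker in plates, or large volume and strong aeration might make it stronger in flasks. Neither has been established, so a quarter of a low-binding MIC could still leave you nothing to fix. Let growth in the flask decide the dose.

1. If your strain is known to respond this way, add 0.03 µg/mL at inoculation, which is 6 µg per flask. Expect about 50 mg of fresh mycelium from each, and set up enough flasks for your fixations and independent replicates.

2. If you do not know how your strain responds, first run a plate MIC beside four flasks under your final conditions, all from one protein batch and one spore suspension. Leave one untreated, and give the others MIC/4, MIC/32 and MIC/256.

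3. Weigh the mycelium at 48 hours. If MIC/4 supplies enough, work near it. If it does not and the control grows normally, try replicated twofold dilutions downward from the lowest dose that yielded too little, until you have enough to embed.

4. Fix treated and untreated hyphae in parallel. Describe any differences as features of AfpB-stunted cultures, because this design cannot separate direct damage from the consequences of poor growth.

5. If you also want the early response, grow separate flasks for 48 hours and then add 1 µg/mL for 1 or 3 hours. That mycelium looks outwardly unchanged, although hundreds of genes respond.

Since you want hyphae that developed with AfpB, skip the low-binding plates and book the microscope once you have a flask dose that yields material.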